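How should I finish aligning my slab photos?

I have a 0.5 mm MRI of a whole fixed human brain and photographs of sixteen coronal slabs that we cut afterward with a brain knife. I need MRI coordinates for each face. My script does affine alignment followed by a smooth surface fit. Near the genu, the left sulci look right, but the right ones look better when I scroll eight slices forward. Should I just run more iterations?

The two halves of one knife cut can lie at different depths in the earlier scan. The hemispheres seem to slide lengthwise while the gap between them changes, and extra iterations won't make a gentle surface follow that jump.

Mask each hemisphere in 3D and run your registration once for each. Use MIND, a local self-similarity descriptor, for the cost. Go from rigid to affine to in-plane warping on roughly 32 Gaussian control points, and end by optimizing those points in all three directions at once. Don't cap depth at 3 mm, as you may need around 6.5 mm. Without that freedom, the warp just distorts the wrong slice.

To avoid a seam through the genu, use T = wT_left + (1 − w)T_right, ramping w smoothly from one on the left to zero on the right. There is no validated ramp width, so adjust it until the callosum matches and nothing folds.

Then overlay the gray-white boundary everywhere. Evidence for the blend is only visual, so get your error estimate from separately marked landmarks.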